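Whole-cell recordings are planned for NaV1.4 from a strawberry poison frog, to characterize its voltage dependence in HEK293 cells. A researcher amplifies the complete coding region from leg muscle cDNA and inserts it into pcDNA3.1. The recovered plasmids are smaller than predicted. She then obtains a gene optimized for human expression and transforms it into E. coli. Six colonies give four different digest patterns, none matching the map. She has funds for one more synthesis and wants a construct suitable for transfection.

**1. Should she spend the money on another supplier's optimized gene?**

No. The varied plasmids indicate that both versions are rearranging in bacteria, and another routine optimization would pursue the same goal of good expression. It could preserve or introduce repeats or hidden bacterial promoters, allowing cells with deletions to outgrow the rest. That mechanism is plausible but unproven. She should ask for the same protein encoded by DNA that is as unlike the original as she can make it.

**2. How does she produce that design?**

First, she sequences the cDNA PCR products directly, obtaining a reference that has never been through bacteria. She then makes the decisive change, assigning each residue the synonymous codon with the most mismatches to the native codon. Where choices are equal, she takes the one furthest from the failed optimized gene.

Next, she clears the draft of new repeats, promoter-like motifs, extreme GC content and rare-codon runs. She scores each candidate by dividing the number of bases matching the native gene by the coding length, and keeps the lowest practical score. After checking that the translation is identical, she orders it with automatic optimization turned off.

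During the redesign, she can cheaply screen additional colonies of the existing construct in a strain for unstable DNA at 30 °C, though she should not count on a rescue.

**3. How will she know whether it worked?**

She must show that the plasmid survives regrowth intact, and digest and fully sequence every preparation destined for cells. These checks matter because the evidence for the method is narrow and the necessary degree of divergence is unknown.

Finally, she compares currents with those of mock-transfected cells. An intact recoded frog channel may give only a sixth to a third or so of the current density of human NaV1.4, so a weak signal is not by itself evidence of another rearrangement.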